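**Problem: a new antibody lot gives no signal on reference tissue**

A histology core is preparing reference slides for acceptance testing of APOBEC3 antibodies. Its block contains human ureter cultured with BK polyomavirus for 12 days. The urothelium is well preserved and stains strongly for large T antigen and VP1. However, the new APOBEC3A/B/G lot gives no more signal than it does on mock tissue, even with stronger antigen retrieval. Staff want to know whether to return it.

**Likely cause**

The block probably holds too little APOBEC3 to test any antibody. Resting urothelium displays viral proteins well before it mounts this response, and can still be almost negative after a fortnight. Staining becomes widespread once infected cells break down and are ejected apically. Retrieval cannot uncover protein that has yet to be made.

**Remedy**

1. Keep the lot, and try it on material independently known to express the target.
2. Request replacement infected and donor-matched mock pieces fixed at about 21 days. This is the essential change. Ample infected cells survive that long. A day 14 piece is a useful comparison if one can be spared.
3. Qualify the block by morphology. It should contain nuclear inclusions, disintegrating nuclei and VP1-positive cells leaving the surface, with intact epithelium around them.
4. Sample several depths, as a single section can miss the foci. Double-label for APOBEC3 and either VP1 or large T antigen.
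5. Grade antigen-positive cells, the antigen-negative cells beside them and remote cells separately, each relative to mock. Expect most labelling beside the infected cells, and do not dismiss it as background.
6. Run an APOBEC3A-specific antibody alongside the broad one. Cells labelled by the broad reagent alone may contain APOBEC3B, but cannot serve as a proven APOBEC3B standard.

**If the problem persists**

Viral antigen with neither extrusion nor APOBEC3 calls for a longer culture next time, as long as mock tissue remains sound. A largely stripped epithelium calls for a shorter one. Suspect the lot when a trusted antibody labels late-stage foci on adjacent sections and the new one fails.

**Scope**

Three weeks is a workable starting point with little evidence behind it. Donor, strain and dose may alter the pace, so qualify every block. The schedule does not cover kidney cells, proliferating cultures or transcript measurements. These slides establish neither mutagenesis nor the absence of virus from unlabelled cells.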